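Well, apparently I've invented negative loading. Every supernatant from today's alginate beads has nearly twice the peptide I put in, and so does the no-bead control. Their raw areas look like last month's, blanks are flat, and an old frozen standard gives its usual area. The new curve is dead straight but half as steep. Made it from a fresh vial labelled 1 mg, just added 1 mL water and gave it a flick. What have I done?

Your new stock is almost certainly about half strength, which doubles every result. Most likely the peptide hasn't all dissolved, or some is on the stopper. The vial may also hold less than you assumed, since 1 mg can include counterions and water, though that usually explains only 10 to 30%.

Invert it to wet the stopper, mix gently for 20 minutes, spin briefly and run a fresh dilution against the frozen standard. If the area rises, it was dissolution. Otherwise, check the certificate for net content and recommended solvent, then verify by A280 if it contains tryptophan or tyrosine, or open another vial.

Today's experiment is salvageable. With matching volumes, the fraction loaded is one minus the supernatant area divided by the no-bead control area.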